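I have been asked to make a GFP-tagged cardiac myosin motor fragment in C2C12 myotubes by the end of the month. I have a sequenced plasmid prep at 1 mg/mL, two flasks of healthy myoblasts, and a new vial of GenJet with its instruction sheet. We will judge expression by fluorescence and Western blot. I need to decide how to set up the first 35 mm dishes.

These cells must fuse afterward, so I will skip the sheet's suspension transfection, which impairs differentiation and gives little expression. I will transfect attached myoblasts at about 95% confluence. For each dish, I will let 2 µg plasmid and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes, then drip this onto cells barely covered by another 200 µL. After 20 minutes at 37°C, I will add 2 mL growth medium. About 3.5 hours later, I will rinse and switch to differentiation medium.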